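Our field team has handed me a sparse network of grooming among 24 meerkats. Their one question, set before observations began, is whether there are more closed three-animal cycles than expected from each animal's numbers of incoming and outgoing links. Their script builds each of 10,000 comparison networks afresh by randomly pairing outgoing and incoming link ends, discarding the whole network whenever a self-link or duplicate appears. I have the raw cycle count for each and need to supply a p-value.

Most people would simply see how often the random counts reach the observed one, and that is right here. I would hesitate if each network had been made by switching edges in the previous one. Such samples can be so correlated that significance changes greatly between runs, and I would need to compare several chains.

This script starts from nothing each time and rejects invalid networks whole. Every permitted network is therefore equally likely, and the draws are independent. There is no chain to get stuck, so the existing batch is enough.

I'll count the networks, b, with at least as many cycles as the meerkats have, and report p = (b + 1)/10,001. That needs no assumption of a bell-shaped distribution, though it cannot resolve probabilities below about one in 10,000. The file holds raw counts, which match the question, and one planned test needs no multiplicity correction.

I'll send back that p-value, the observed count divided by the random mean, and a sentence describing the sampler.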